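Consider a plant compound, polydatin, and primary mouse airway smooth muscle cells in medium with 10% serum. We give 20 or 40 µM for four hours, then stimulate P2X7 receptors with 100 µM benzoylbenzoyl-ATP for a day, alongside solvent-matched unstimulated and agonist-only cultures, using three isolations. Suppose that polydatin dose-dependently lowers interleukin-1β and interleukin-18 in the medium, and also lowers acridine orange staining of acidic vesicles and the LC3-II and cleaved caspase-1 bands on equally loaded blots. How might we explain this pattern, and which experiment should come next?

Let's draw P2X7 at the top, with one branch running through potassium efflux, NLRP3 and caspase-1 to both cytokines, and another to autophagy and acidic vesicles. Everything falls together, so we could be inhibiting their shared start, or one branch could drive the other.

Could we simply be losing cells? That would lower secreted cytokines, but would not readily explain less cleaved caspase-1 and LC3-II per unit protein. A viability count alongside is enough.

Could we be misreading autophagy? Less LC3-II can mean less formation or faster clearance, and acridine orange also reports lysosomal pH. However, blocked acidification should usually raise LC3-II, while faster clearance would not usually reduce acidic vesicles. Together they favour reduced formation, although flux remains unmeasured.

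Our likeliest explanation is that polydatin dampens P2X7-driven inflammasome activation and the accompanying autophagy, with no evidence yet that one causes the other. Next we should locate the block by measuring agonist-evoked calcium entry and dye uptake after the same pretreatment, using a P2X7 antagonist such as A438079 as the benchmark, and in parallel bypassing the receptor with nigericin in primed cells. Reduced uptake with an intact nigericin response places polydatin at the receptor, whereas normal uptake with a suppressed response places it downstream. LC3-II with and without a brief bafilomycin treatment can then confirm the flux interpretation.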